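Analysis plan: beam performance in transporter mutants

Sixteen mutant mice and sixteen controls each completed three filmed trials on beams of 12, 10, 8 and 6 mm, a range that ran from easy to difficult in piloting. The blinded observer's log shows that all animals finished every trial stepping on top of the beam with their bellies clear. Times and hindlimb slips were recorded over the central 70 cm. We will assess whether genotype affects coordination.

The customary first choice is to compare crossing times and slip counts, and that is appropriate here. Those measures can mislead when impaired mice switch to crawling, which may preserve their speed and possibly limit slips. The log establishes that every trial was walked, even at 6 mm, with no failures. A further analysis of crossing style would therefore add little.

We will average each mouse's three trials at each diameter, treating the animal as the experimental unit. Genotypes will be compared on time and slips, with a threshold of 0.0125 for each measure to allow for four diameters. We will report differences with confidence intervals.

Laboratories have obtained mixed results on which widths reveal a deficit, so the analyst should check all four in this line. Longer times or more slips in mutants will be read as poorer beam performance, with body weight and strength considered as possible contributors. If both measures are similar throughout, we will report that no impairment was detected on these beams.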